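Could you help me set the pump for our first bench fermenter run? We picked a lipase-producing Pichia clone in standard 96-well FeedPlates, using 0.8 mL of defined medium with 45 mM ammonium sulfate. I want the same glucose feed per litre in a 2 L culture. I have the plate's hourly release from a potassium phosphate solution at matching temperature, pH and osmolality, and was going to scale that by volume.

Remeasure release in your own cell-free medium and plate type before programming the pump. Your 90 mM ammonium exceeds the roughly 20 mM at which standard plates bottom out at half their measurable delivery, possibly because ammonia reacts with glucose in the matrix. Scaling the phosphate figure would overfeed about twofold despite your matching. Fit evaporation-corrected glucose mass against time over the linear range, with a free intercept, then multiply the slope by 2,500. Apply no ammonium correction to the pump itself, or to high-release silicone, which scarcely responds to ammonium, pH or osmolality.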